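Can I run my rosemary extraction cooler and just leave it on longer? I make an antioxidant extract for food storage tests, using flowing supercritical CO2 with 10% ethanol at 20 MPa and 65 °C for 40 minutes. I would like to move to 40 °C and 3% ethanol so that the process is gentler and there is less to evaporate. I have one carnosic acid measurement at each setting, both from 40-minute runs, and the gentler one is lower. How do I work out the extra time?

You can't get it from those two numbers, because there may be no practical run time that closes the gap. Scaling up the time assumes that you have changed only the speed. A weaker fluid can also level off at a lower yield, possibly because the leaf holds solute that it cannot release, although that explanation is unproven. In other cases it keeps working after the stronger fluid has finished and gets nearly as much. Reports conflict, so find out which describes your rosemary.

First, repeat both extractions for 80 minutes or more, preferably in duplicate, taking a fraction at 5 minutes and at every multiple of 10. Quantify against standards that cover the dilute tail. A nonlinear detector, such as a light-scattering one, can make that tail look smaller than it is.

Next, graph the running total in mg per gram of leaf against solvent used per gram, F = flow × time / leaf mass. Don't convert to percent of each run's final yield, which forces both curves to finish together.

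Then fit Y = A × (1 − exp(−kF)) to each setting independently. Letting each have its own ceiling A, as well as its own rate constant k, is the essential part. Use a common ceiling only if the data come together.

Now multiply your gentle-to-standard ratio at 40 minutes by the factor by which the gentle run grows between 40 and 80 minutes. If it has flattened, expect only about a tenth more product. If it is climbing, use the measured factor, which could be far larger.

To confirm a low ceiling, run the spent leaf at your original settings and see whether more carnosic acid comes out.

Finally, test temperature and ethanol jointly, with replicated center points, since heat can help at high ethanol and hurt at low ethanol. Pick a combination with a high ceiling and end the run where it flattens.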